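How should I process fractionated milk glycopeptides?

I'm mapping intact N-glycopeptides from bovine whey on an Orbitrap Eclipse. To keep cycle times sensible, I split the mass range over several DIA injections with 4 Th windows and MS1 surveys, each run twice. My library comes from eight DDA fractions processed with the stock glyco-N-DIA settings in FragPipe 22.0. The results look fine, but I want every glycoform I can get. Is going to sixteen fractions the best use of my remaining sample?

Save the sample and reanalyze first. With those settings, only glycans that have UniMod identifiers make it into the library. The rest, potentially close to half your identifications, are found and then thrown away. Sixteen fractions or a longer glycan list would not change that.

Start by checking that your DIA range covers the precursors identified by DDA. Keep the windows narrow to limit mixed spectra. If you reacquire, try 30% normalized collision energy, since going higher costs Y ions, and choose injection times suited to the Eclipse.

The biggest gain should come from giving the DIA files straight to Byonic, letting it work out precursor masses and charges from your surveys. Use two precursors per scan, 10 ppm precursor tolerance and 20 ppm fragment tolerance. Apply a 1% false discovery rate per run and keep hits seen in both replicates. The tempting shortcuts disappoint: relabeling DIA as DDA for MSFragger yields next to nothing, and DIA-Umpire gets you around a quarter as far.

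If you also need quantities, collapse your accepted DDA hits and your library into unique peptide-glycan pairs. Divide the library count by the DDA count, both overall and for each composition, and check completely absent compositions against the builder's UniMod table. You could add entries or switch to a builder that takes arbitrary masses, but neither fix has been validated. Recount afterward and make sure the recovered glycans are actually quantified. If they aren't, publish the direct-search inventory and describe quantification as partial.

Finally, review Y ions and monoisotopic picks for anything important. Peptide-level error control won't settle two fucoses versus one sialic acid, only 1.02 Da apart, or oxidation posing as the hexose-fucose difference.

These proportions come from limited experience with plasma on an Astral. The export rule carries over, but compare yields yourself, and expect some hits unique to the library.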